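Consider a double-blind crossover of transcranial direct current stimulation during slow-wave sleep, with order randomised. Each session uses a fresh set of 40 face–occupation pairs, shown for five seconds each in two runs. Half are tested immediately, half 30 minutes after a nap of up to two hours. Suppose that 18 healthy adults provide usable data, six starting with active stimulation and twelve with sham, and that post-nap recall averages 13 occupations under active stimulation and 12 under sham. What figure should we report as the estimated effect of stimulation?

A participant arriving for the first session meets an unfamiliar task, electrodes and a strange bed. By the second, that person knows how recall is tested, may have found a strategy for linking faces to occupations, and may sleep more easily. Fresh pairs prevent memory for particular items from carrying over, but they leave these general advantages intact.

Such a session effect cancels when the two orders are equally represented. Here, twelve people receive active stimulation second, while only six receive sham second. If the second session adds P items, the active mean gains two thirds of P and the sham mean gains one third. The observed one-item difference therefore estimates the stimulation effect plus P/3. Randomisation and blinding do not remove this realised imbalance.

A gain of three items out of the twenty tested would explain the whole difference. That would be fairly large, but a gain of roughly one or two is plausible and would reduce the estimate to about 0.67 or 0.33. Even ordinary practice could thus account for a substantial part of the figure.

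The correction is to calculate the mean active-minus-sham difference separately in each order group, then average those two means with equal weight. Practice adds to one and subtracts from the other, so it cancels. A model containing treatment, session and participant does the same. Immediate recall can help show whether learning improved, although it would miss a benefit from sleeping better.

The figure to report is this session-adjusted difference with its confidence interval, and it cannot be recovered from 13 and 12 alone. It will probably be below one occupation. The one-item gap, or five percentage points, should be presented only as the unadjusted difference.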